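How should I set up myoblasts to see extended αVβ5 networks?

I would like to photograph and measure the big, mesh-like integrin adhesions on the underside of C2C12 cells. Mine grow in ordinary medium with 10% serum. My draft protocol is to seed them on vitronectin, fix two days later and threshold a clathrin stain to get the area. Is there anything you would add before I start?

Best answer: Switch your coating to fibrillar collagen I. Spread cold, neutralized collagen very thinly, polymerize it for 30 minutes at 37 °C, keep it wet and seed. Expect networks in one to three days, whereas vitronectin needs roughly ten despite binding αVβ5. Those timings come from example images, so try both coatings side by side.

Also change what you threshold. Clathrin covers only a minority of each mesh. Draw your outlines where αV and stonin1 coincide, since integrin alone includes focal adhesions, and quantify clathrin plaques separately.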